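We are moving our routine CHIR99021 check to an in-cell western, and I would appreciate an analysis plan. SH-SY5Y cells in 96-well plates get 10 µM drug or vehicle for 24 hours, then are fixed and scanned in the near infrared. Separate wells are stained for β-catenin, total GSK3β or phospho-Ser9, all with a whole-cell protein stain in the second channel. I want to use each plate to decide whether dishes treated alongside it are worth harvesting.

Build the analysis around β-catenin and your protein stain, and let total GSK3β vary. This exposure can reduce how much GSK3β the cells contain in addition to inhibiting it. If you insisted on equal GSK3β fluorescence across conditions, a real response could look like uneven seeding and cost you usable dishes.

1. Subtract background, using wells without primary antibody for the antibody channel and cell-free wells for the stain. Confirm that both signals are linear at your cell density.
2. Use the protein stain to decide whether drug and vehicle wells hold comparable material. The GSK3β wells cannot answer that question.
3. Divide antibody signal by stain signal within each well. For each target, divide the mean for drug wells by the mean for vehicle wells on that plate.
4. Calibrate on several plates from independent cultures, ideally with a Wnt reporter or AXIN2 measurement in parallel. Pick a β-catenin threshold above the variation among vehicle replicates. Make sure it approves the confirmed plates and rejects a mock comparison made entirely of vehicle wells.
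5. Harvest when β-catenin exceeds that threshold and the stain is comparable. Put in writing that dimmer GSK3β wells are no reason to withhold a harvest. If everything is dim, look for cell loss or a staining problem.
6. Save the phospho-Ser9 result for information only, as this ATP competitor works independently of that site. Dividing phospho wells by total wells can give a higher number simply because total protein for the kinase went down. Plot both normalized signals next to any such ratio.

There is no dependable figure for how much GSK3β is lost, and a loss does not occur under all conditions. Your calibration plates will show whether it is consistent enough in this format to serve as a secondary sign of response.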